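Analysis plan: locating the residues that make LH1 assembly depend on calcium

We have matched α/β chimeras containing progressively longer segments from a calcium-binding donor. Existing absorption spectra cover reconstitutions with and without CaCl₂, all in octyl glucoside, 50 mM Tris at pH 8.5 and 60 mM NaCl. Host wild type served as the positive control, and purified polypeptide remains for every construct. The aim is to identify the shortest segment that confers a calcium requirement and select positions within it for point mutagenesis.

These spectra arise from a balance between free pigment and assembled complex, and a band is seen only when enough complex forms. Longer substitutions may weaken assembly, and salt can push weak calcium-free assembly below detection at about 0.06 M ionic strength. Our buffer is near 0.075 M. A boundary drawn from the existing data could therefore mark the onset of salt sensitivity and direct mutagenesis to the wrong residues. Wild type cannot exclude this, because it assembles even in phosphate at about 0.12 M.

We will therefore classify the constructs again at low salt before mapping anything.

1. We will calculate I = ½Σcz² for each mixture, where c is molar concentration and z is charge. Chelators count toward the total. The starting value should be about 0.02 M or less.

2. Buffer will contain 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, with no NaCl and no pH correction. Phosphate is excluded because of its ionic strength and its precipitation of calcium.

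3. Each α will be combined with its own β and pigment. Spectra at 0.9%, 0.75% and about 0.64% octyl glucoside will locate the best B820 formation.

4. Aliquots will receive nothing, 5 mM CaCl₂ or 15 mM NaCl before cooling to 4 °C. Both additions contribute 0.015 M.

5. The outcomes will be B820 and LH1 relative to free pigment. Peak wavelength will be analysed separately, since yield can rise without a shift.

6. We will repeat with increasing NaCl. The salt figures have little evidence behind them, and each construct may differ.

Constructs that assemble without calcium will be assigned a fold change at a stated ionic strength. The rest will be recorded as showing no detectable calcium-free assembly under those conditions. Segments will be chosen from the low-salt calcium responses, and a requirement that appears only with added salt will not define a boundary.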